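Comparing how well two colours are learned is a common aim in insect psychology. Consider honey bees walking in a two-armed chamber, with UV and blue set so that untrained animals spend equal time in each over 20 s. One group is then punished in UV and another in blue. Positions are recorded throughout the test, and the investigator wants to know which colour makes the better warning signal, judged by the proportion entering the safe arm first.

Equal time does not establish a 50:50 baseline for entry. Bees linger in UV, so equalising time tends to dim it until only about a third enter it first. Avoidance of UV then looks learned even without learning. Measure first entries in unpunished controls given identical light exposure, and compare each trained group with its own control before comparing colours. Also plot arm occupancy each second, since crossing curves reveal cancelling biases. The imbalance may differ between chambers. For future work, fit first choice against log intensity ratio and verify the setting that gives 0.5.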